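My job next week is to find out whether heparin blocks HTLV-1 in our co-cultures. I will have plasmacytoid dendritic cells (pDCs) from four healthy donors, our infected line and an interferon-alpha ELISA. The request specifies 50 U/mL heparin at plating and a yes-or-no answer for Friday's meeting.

I need two answers, because the ELISA cannot report transmission. I expect more contacts and more interferon, with no detectable change in transmission. The cause is unsettled, and that pattern apparently comes from one line, so I'll check ours.

I'll split each donor's cells between medium, heparin and the envelope's inhibitory receptor-binding domain, then repeat those arms with reporter T cells. TLR7 agonist wells, with and without heparin, will check for direct pDC effects.

I'll report blocked sensing only for lower interferon with an intact agonist response, and blocked transmission only for lower reporter infection.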